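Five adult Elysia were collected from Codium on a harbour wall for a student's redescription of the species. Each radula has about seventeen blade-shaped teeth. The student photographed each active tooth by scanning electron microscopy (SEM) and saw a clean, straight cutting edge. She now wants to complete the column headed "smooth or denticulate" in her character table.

Survey both limbs by SEM before filling in the column, scoring every accessible, fully formed tooth by position.

1. Why is the active tooth insufficient? One radula can contain both states, and an old descending tooth may be denticulate while the active tooth is smooth.

2. What should she enter if both appear? She should write "smooth or finely denticulate within one radula" and give denticulate counts out of scorable teeth for each limb.

3. Could the character then separate species? It could not do so alone, because it varies within an individual.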